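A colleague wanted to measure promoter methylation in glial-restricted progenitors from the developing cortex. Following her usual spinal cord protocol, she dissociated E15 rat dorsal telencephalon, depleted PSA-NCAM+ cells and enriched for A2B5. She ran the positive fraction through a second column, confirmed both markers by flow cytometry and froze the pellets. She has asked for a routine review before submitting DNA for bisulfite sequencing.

These pellets should not be submitted as progenitors. Only a fifth or so of such an isolate lacks βIII-tubulin, and the remainder consists of postmitotic neurons, which would supply most of the DNA. Because they carry A2B5 and lack PSA-NCAM, both the second column and the flow check accepted them.

She should repeat the isolation and seed the cells on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and bFGF at 10 ng/mL. About a week at 37°C, including two passages and removal of loose cells, lets progenitors expand while neurons die or fail to reattach. The medium matters: serum induces astrocytes, and replacing bFGF with PDGF-AA preserves neurons while losing the progenitors.

As the expected proportions rest on little evidence, she should stain for βIII-tubulin at seeding and again in a sister dish at harvest, looking for none among 300 cells by then. Her results will describe cultured progenitors. Differences from the frozen pellets would mix neuron removal with culture effects, so they cannot show whether methylation stayed stable.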